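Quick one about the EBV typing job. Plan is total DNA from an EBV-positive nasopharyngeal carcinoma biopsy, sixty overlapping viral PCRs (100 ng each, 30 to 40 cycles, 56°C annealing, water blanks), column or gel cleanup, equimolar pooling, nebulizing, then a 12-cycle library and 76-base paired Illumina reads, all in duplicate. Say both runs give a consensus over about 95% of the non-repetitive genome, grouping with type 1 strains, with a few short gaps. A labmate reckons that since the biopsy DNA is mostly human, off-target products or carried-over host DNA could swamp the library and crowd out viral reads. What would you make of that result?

Let's follow the human DNA through the tubes. We put 100 ng into each reaction, and a good PCR gives roughly a microgram of product, so host carry-over might be around a tenth of the mass. Gel excision removes most of that. Columns retain some, and nebulizing makes it library-sized, but twelve adapter-primed cycles won't strongly favour it. Annealing at 56°C could add human side products, particularly in weak reactions purified by column.

How much would hurt us? EBV is only about 170 kb, so a million 76-base read pairs give roughly 900-fold coverage. Even if 90% were human, we would keep about 90-fold. Swamping would also show up as thin, patchy coverage, and human reads cannot build a near-complete EBV consensus.

What else do our handling steps do? UV exposure during gel cutting damages DNA, warm chaotropic gel buffer can cost us AT-rich fragments, and nebulizing loses material. These mainly reduce yield or evenness, and none could turn type 2 sequence into type 1. A few short gaps fit GC-rich stretches or primer mismatches.

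So we take the result as it stands: the biopsy carries type 1 EBV, and host DNA did not crowd it out. With clean water blanks and agreeing duplicates, we can report that, citing the mapped-read fraction and the calls at EBNA2 and EBNA3A, 3B and 3C, which define the type. The gaps and repeats simply remain unresolved.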